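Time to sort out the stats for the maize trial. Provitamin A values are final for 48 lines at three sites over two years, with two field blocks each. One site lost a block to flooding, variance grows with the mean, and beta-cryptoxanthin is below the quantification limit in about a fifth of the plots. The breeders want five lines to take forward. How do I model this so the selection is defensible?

Fit one linear mixed model to log provitamin A at plot level, and select on the line BLUPs. Treat the six site-years as fixed environments, with line, line by environment and block as random effects. In lme4, that is log(pva) ~ env + (1|line) + (1|line:env) + (1|env:block).

- Leave the flooded block missing, since REML handles the imbalance. Keep its partner unless that was damaged too.
- Check residuals after logging. If their spread still differs among environments, fit separate residual variances in glmmTMB or ASReml.
- Keep the plots with low beta-cryptoxanthin, and check how they entered your totals. It counts at half the weight of beta-carotene, so it may barely affect the leaders. Refit with those values at zero, half the limit and the limit. If the top five change, impute from a censored model, for example in brms.

Give the breeders back-transformed BLUPs with intervals, heritability and each line's performance by site. Refit leaving out one environment at a time to show how often each candidate stays in the top five. If rankings change consistently between sites, split the interaction into site and year terms and consider site-specific choices.

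Agree the selection rule before showing the ranking. Fifth and sixth will probably be indistinguishable, so let yield or stability break that tie.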